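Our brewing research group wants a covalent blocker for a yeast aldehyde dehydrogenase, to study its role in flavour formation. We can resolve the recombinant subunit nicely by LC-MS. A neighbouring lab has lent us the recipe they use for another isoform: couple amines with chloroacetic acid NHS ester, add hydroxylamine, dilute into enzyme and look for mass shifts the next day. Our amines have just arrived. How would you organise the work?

First find out whether your own isoform keeps its MS signal in hydroxylamine. Some proteins lose it even when a near relative does not, so the borrowed recipe guarantees nothing. Compare absolute intensities after full incubations with DMSO, hydroxylamine only, and no-amine reactions with and without quenching. Should hydroxylamine weaken the signal, use unquenched products, as long as the corresponding blank leaves the subunit mostly unmodified. Heavy acylation means using less ester or purifying. Run reagent-only wells throughout, set aside compounds giving multiple adducts, and verify candidates after purification.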